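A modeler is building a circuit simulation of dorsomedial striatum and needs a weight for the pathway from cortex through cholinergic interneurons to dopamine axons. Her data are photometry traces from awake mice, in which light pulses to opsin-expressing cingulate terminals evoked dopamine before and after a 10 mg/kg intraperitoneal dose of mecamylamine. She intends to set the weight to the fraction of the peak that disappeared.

Suppose a fraction f of release needs nicotinic receptors, and the drug suppresses a fraction b of that component. The observed loss is approximately f × b. Her plan assumes b = 1, yet with optogenetic drive, systemic dosing can leave b near zero while strongly suppressing sensory responses. She could wrongly delete the pathway.

She should infuse mecamylamine at the recording site through an optofluid cannula and calculate 1 − post-infusion peak / baseline peak, checking against saline. Expect roughly 0.6. Because completeness and specificity of block remain uncertain, she should simulate a range of weights.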